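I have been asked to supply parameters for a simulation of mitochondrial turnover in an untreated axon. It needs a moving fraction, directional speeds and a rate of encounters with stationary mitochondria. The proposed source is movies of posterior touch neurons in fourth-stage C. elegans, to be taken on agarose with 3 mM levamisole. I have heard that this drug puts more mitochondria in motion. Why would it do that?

I can't give a mechanism, because how the drug does this is unknown. The effect itself is definite: the moving fraction is around double that in worms held by a membrane alone, and the rise persists when both groups sit in the same device. One possibility is that squeezing the worm damps movement and levamisole releases it again, which keeps me from calling either value natural.

What matters for my job is that the proposed movies would give the model twice the mobile pool. They would also supply more frequent encounters and an anterograde speed lower by about a quarter, a drop I would sooner blame on the drug than on the agarose mount. Checking traffic at the cell body wouldn't warn me, since roughly two mitochondria enter the axon for each one leaving in either preparation.

I will request drug-free recordings under a PDMS membrane at 14 psi, with a fixed axon segment and movement cutoff. From each animal I will take moving divided by total, both speeds and the encounter rate, and enter them as parameters for membrane-restrained larvae.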